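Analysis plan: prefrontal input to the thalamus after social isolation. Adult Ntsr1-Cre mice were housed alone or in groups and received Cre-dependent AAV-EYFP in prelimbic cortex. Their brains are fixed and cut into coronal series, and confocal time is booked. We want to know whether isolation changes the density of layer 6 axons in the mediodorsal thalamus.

Imaging only the thalamus is the natural first move, but prefrontal Ntsr1-Cre labeling may miss layer 6 entirely. Labs disagree: GN220 can label relatively few layer 5a cells that densely innervate nucleus accumbens, whereas a line listed as GN209 can label mainly layer 6 corticothalamic cells. Whether founder line explains this is untested. We will therefore confirm our line, immunostain EYFP, and image both accumbens and thalamus. Before comparing housing groups, we will count labeled cells by layer, locating layer 5a between the calbindin and Ctip2 bands and layer 6 with FoxP2.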